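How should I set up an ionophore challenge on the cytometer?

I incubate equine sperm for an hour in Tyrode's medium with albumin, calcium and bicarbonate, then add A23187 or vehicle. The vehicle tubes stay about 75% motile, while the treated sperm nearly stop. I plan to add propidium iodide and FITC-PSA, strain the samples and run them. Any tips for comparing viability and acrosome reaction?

Change the preparation. Your motile controls will agglutinate, so straining and gating will remove live cells, lowering apparent viability by roughly 20–30 points and exaggerating total acrosome reaction. Ionophore frees sperm from clumps by immobilizing them, and so may falsely look protective.

Label with a fixable viability dye for 30 minutes and fix in 2% paraformaldehyde first, since dispersal injures living membranes. Then wash, treat with 1% Triton X-100 for 10 minutes, wash, and add FITC-PSA in Accumax. PSA-dim now means reacted. Control viability should roughly match or exceed your 75% motility.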